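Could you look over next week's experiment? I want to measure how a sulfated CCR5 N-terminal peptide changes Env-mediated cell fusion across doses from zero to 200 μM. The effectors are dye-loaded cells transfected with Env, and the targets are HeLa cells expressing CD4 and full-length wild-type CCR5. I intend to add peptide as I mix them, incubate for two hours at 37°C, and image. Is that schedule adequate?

Direct coculture at 37°C can understate a peptide's effect when the peptide has to replace a missing CCR5 N-terminus. The truncated receptor appears to engage slowly and only with peptide bound, which is why such experiments benefit from a hold near 27°C with peptide throughout. Your targets carry full-length CCR5, however. They supply their own N-terminus, so that slow rescue step is absent, and your schedule is appropriate.

Go ahead with the dilution series, keeping the solvent concentration constant. Add each dose at mixing and image after two hours at 37°C. Include vehicle wells, plus wells with saturating gp41 inhibitor to define background. An unsulfated version of the peptide is a useful specificity control if you have one.

Score fused cells as a fraction of fused cells plus unfused targets in contact with effectors. Subtract background, express each dose relative to vehicle, and repeat on separate days. Any effect is likely to be inhibition, since free peptide can compete with the receptor's own N-terminus for Env.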